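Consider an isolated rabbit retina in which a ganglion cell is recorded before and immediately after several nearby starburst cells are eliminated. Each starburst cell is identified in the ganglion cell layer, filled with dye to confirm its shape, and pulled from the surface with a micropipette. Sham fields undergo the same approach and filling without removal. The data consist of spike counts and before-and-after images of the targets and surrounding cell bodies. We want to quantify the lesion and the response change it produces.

Let class i begin with N(i) cells, of which a fraction f(i) is destroyed. The surviving count is S(i) = N(i) × [1 − f(i)], so f(i) = 1 − S(i)/N(i).

A response change can be assigned to starbursts when f is negligible for other classes. We can write f(i) = e(i) × k(i), where e is the fraction exposed to the damaging agent and k is the probability of death once exposed.

With an injected immunotoxin, e may be large in every layer, and antibody staining does not measure k. Horizontal cell loss can then rival starburst loss, making a full-depth survey necessary.

Here the agent is a pipette at the inner surface. For horizontal cells, e is zero, and hence so is f. Only targets and their immediate neighbors need counting.

Calculate f for those cells from the paired images. Then calculate the effect as (after − before) spike counts in removal fields minus (after − before) in sham fields, using animals as replicates. Provided the neighbors remain intact, this difference estimates the effect of removing those starburst cells.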